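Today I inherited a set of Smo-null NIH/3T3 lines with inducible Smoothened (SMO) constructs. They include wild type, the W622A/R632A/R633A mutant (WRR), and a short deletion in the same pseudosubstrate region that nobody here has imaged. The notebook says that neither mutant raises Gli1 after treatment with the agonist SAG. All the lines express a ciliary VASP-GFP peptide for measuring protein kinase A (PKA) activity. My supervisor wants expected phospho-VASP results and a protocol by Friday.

What can I actually predict from the missing Gli1 response? Very little about the stain. WRR can hold this reporter down even though transcription stays off, so drawing its bar at the null height could be wrong by nearly the whole assay window. I will sketch null high, wild type low and WRR low, and leave the deletion open.

That means the set lacks a mutant with impaired suppression. I need A635S, whose added serine is intended to make the pseudosubstrate a true substrate. I expect no Gli1 induction from it and a signal above wild type, though possibly below null.

My protocol will run as follows.

1. I will induce the constructs to equal ciliary SMO levels, so that abundance cannot mask a defect, and repeat the Gli1 qPCR alongside the imaging.
2. Cells will get 24 hours of 100 nM SAG, then 15 minutes of 100 nM forskolin. A pilot will adjust forskolin to a mid-level response and establish that H89 inhibits it.
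3. I will draw GFP masks on sum projections and widen them by roughly ten pixels. For each channel, the corrected value is the cilium's mean minus the surrounding ring's mean. I will average corrected phospho-VASP over corrected GFP within each biological replicate and compare those means.
4. Wherever suppression remains, I will probe Gαi/o with 16 hours of pertussis toxin at 100 ng/mL. SSTR3-mediated suppression must disappear for that test to count.
5. I will present staining and Gli1 side by side. If they conflict, a SAG dose series might show a partial defect, although that idea is untried for WRR.

If the deletion gives a low signal, I still cannot claim that it binds PKA normally. I should also tell my supervisor that other groups' results are inconsistent and that endogenous expression could behave differently. Our first run must test my WRR and A635S predictions too.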